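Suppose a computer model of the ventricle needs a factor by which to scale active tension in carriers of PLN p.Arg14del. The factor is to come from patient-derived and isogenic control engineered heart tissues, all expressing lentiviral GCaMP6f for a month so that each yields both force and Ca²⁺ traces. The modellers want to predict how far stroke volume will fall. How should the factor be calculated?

Calculate it from additional tissues that never receive the sensor, matched for batch, age, rig, pacing and external Ca²⁺.

To see why, let untransduced controls produce force F and mutants produce R × F. The model needs R. Write the effect of viral exposure as a multiplier v, and the further effect of the sensor as s, with m and c marking mutant and control. The planned experiment then yields:

R(sensor) = R × (vₘ/v꜀) × (sₘ/s꜀).

Assume for this step that the virus alone affects both genotypes equally, which a dose-matched empty-virus arm can test. Then R(sensor) = R × sₘ/s꜀.

Transducing everything would be harmless if the two sensor multipliers were equal. However, sustained GCaMP6f strengthens these mutant tissues, while controls may be slightly weakened. Thus sₘ/s꜀ exceeds one, the measured ratio is too high, and the simulated ventricle keeps too much strength. More replicates only sharpen the wrong number.

Enter R = mean untransduced mutant force / mean untransduced control force, estimated across independent differentiations, as the scaling factor.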